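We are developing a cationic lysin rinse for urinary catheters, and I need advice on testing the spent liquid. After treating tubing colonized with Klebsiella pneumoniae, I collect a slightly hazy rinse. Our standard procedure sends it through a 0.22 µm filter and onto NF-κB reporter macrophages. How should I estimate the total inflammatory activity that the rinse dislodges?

Make the hazy, unfiltered rinse your primary sample. Lysin may hold inflammatory debris in clumps, and removing them could make an active rinse look inert. That is uncertain for biofilms, so filter a matched portion and compare responses at equal dilutions.

Before dosing cells, neutralize the lysin in an aliquot and culture 100 µL on agar at 37°C overnight or longer. If anything grows, strengthen the treatment. Use colony-free rinse, resuspended, with antibiotics covering your strain. Should persistent survivors make filtering unavoidable, state that your measurement may underestimate the total.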